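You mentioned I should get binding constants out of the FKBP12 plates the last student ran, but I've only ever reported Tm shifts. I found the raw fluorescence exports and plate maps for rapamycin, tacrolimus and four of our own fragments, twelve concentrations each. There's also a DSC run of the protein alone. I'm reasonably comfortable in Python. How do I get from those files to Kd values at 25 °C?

Extract a Tm for each well, fit Tm against concentration with a coupled binding and unfolding model, then extrapolate to 25 °C.

- Join the exports to the plate maps, trim each curve after its peak, and fit a two-state transition with sloping baselines using SciPy.

- Get the unfolding enthalpy ΔH and heat capacity change ΔCp from the DSC, checking that the buffers match. Take T0 from the plate's DMSO controls.

- Working in kelvin, calculate ΔG = ΔH(1 − T/T0) + ΔCp[T − T0 − T ln(T/T0)] and Ku = exp(−ΔG/RT).

- At Tm, total ligand is L = (Ku − 1)[Kd(T) + P/(2Ku)], where P is total protein. Solve for Tm with brentq inside least_squares.

- Use Kd(T) = Kd25 × exp[(ΔHb/R)(1/T − 1/298.15)] and fit log Kd25, holding the binding enthalpy ΔHb fixed.

Your files won't supply ΔHb. Use published ITC values for rapamycin and tacrolimus, adding the binding heat capacity term if available. For the fragments, try 0 to −40 kJ/mol and report the resulting range.

Start with the two drugs as a check, expecting subnanomolar to low nanomolar values. Exclude split transitions below one equivalent and plateaus at high concentration. If either drug flattens right at one equivalent, possibly through slow dissociation, anchor the fit on T0 and the first saturated point, since fitting the plateau makes binding look too weak. This is unvalidated for FKBP12, so check against the drug's known Kd. Fragments that shift less than about 0.5 °C justify only a lower limit on Kd, and an NMR titration would serve them better.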